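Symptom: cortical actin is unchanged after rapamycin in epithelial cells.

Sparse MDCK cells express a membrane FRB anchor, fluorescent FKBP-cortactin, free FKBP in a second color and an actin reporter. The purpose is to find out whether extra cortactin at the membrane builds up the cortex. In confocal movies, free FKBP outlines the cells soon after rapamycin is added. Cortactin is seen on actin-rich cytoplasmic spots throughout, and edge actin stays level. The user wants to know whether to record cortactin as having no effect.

The telling detail is that cortactin stayed on actin-rich spots while free FKBP moved. The drug and anchor work, but little cortactin was delivered, so its effect remains untested.

**Likely cause.** Dimerization catches only protein that diffuses to the anchor, and actin is probably retaining this fusion. Waiting until the next day risks toxicity, and good recovery after photobleaching would not exclude retention. Had neither protein moved, you would check the reagents. Had both moved, rapamycin would suffice.

**Remedy.** Take the filaments apart briefly, anchor the freed protein, and allow them to return.

1. Collect starting images from a new dish with the same four constructs.
2. Give 1 µM rapamycin and 500 nM latrunculin A simultaneously.
3. Image at intervals of a minute or less for around 15–20 minutes. Your cue to wash is membrane-localized fusion together with newly formed, micron-sized actin nodes, which may vanish after about five minutes.
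4. Replace the medium three times within roughly three minutes. Use warm medium with 1 µM rapamycin and no latrunculin, and keep the cells in it.
5. Start recording right away, as assembly resumes within two to three minutes. Follow it for tens of minutes.
6. Put a matching dish through the pulse and washes with no rapamycin.

**Verification.** Calculate mean intensity in the outer 1 µm over mean cytoplasmic intensity for cortactin and for actin. Confirm cortactin delivery first. Then check that edge actin itself exceeds the control, since cytoplasmic fading also inflates the ratio.

**Cautions.** This recipe derives from limited work on overexpressed DAAM1, so adjust dose and duration until your control cells lose and rebuild their actin. If cortactin stays put after filaments disperse, something else may hold it. A positive result describes recovery from depolymerization and may reflect partners such as Arp2/3. A mutant defective in promoting assembly would help test the mechanism.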